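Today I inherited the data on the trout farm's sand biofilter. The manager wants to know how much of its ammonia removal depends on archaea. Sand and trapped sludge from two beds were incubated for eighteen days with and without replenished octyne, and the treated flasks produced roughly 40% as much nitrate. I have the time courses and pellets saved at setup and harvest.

I can't call that 40% archaeal yet. Bacteria can remain active under octyne in sediment, and dirty sand might behave similarly. Ignoring growth and assuming unaffected archaea, the ratio equals a + f(1 − a), with a the archaeal share and f the surviving fraction of bacterial activity. An f of 0.4 would explain everything. I'll test the pellets for rising bacterial amoA under octyne. If it rose, I'll estimate f for each bed by fitting nitrate and gene counts across treatments before giving the manager a share.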